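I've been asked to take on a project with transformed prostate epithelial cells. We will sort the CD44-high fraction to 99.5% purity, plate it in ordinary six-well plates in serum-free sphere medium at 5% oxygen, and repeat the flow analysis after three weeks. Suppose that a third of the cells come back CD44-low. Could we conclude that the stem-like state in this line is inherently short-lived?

"Inherently" is a claim about all environments, and I would have sampled one. It feels like the most favourable one because it's used to obtain these cells. But a procedure can concentrate a cell type by eliminating the rest, and the same liquid may act differently once cells have a surface to grip. I can't treat it as a neutral baseline.

Here I would be taking a suspension medium onto plastic and blaming the cells for whatever followed. I might report as fleeting a state that lasts for weeks in another medium.

Ras-transformed mammary cells show the risk. Attached in mammosphere medium, their stem-like fraction can give epithelial CD44-low/CD24-high offspring within 14 days, and their sorted non-stem fraction dies. Yet with 10% serum and supplements, both can stay as sorted for about a month. The cause is unknown and other labs report mixed outcomes, so I need to test whether prostate cells do anything similar.

I'll collect both fractions and grow each attached in sphere medium and in DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. At days 14 and 21 I'll compare survival, markers and shape. If only one medium shows drift, I'll call it medium-dependent, without crediting serum, since several ingredients differ.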